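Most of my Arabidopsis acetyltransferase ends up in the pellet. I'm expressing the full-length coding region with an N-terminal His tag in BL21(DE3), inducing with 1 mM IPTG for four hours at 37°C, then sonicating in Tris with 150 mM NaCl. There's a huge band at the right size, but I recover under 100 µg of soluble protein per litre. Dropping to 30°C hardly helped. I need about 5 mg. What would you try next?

I'd first check whether your full-length sequence includes a chloroplast or mitochondrial targeting peptide. Several Arabidopsis acetyltransferases are plastid proteins, and leaving that normally cleaved segment on often makes them insoluble in E. coli. Look at TargetP, UniProt and the AlphaFold model. If a peptide is predicted, make two or three constructs starting between the cleavage site and the first folded element. Check for a membrane anchor at the same time.

Meanwhile, try a much colder induction, since 30°C is still fairly warm. Grow to an OD600 of about 0.6, cool to 16 to 18°C, and induce with 0.1 mM IPTG for 16 to 20 hours. Lyse in 50 mM Tris pH 8, 300 to 500 mM NaCl, 10% glycerol and 0.5 mM TCEP, with lysozyme and nuclease. Sonicate in short bursts on ice, and make sure lysis is complete, because unbroken cells also put your band in the pellet.

If there is nothing to trim, or trimming and cooling aren't enough, move to a His-MBP fusion with a TEV site, with His-SUMO as a second choice. Cleave a little early on and check solubility and activity, because MBP can keep misfolded protein in solution. After that, I'd try GroEL/GroES coexpression. Codon optimisation is unlikely to help with expression already this strong.

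Compare conditions in 10 to 50 mL cultures, running equivalent amounts of total, soluble and nickel-bound protein on a gel. Choose by what elutes, even if the total band is smaller. Just 1 to 2 mg per litre gets you there with 3 to 5 litres, and Terrific Broth may reduce that volume.

Your pellet is the fallback. Dissolve washed inclusion bodies in 6 M guanidine with DTT, and screen refolding by dilution to below 0.1 mg/mL in cold buffer containing 0.4 M arginine. If you only need antigen, go straight to denaturing nickel purification.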